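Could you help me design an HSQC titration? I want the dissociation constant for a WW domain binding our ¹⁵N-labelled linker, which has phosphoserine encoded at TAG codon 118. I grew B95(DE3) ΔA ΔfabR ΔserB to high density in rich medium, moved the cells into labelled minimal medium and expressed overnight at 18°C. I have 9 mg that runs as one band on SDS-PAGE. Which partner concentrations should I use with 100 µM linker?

Before choosing concentrations, find out how much of your linker is phosphorylated. Your strain has no release factor 1, so failed incorporation ends with a near-cognate tRNA inserting an ordinary residue. After dense, cold expression, as little as a tenth may carry phosphate, despite a good yield and a single band. Your 100 µM could be 10 µM of the species you mean to fit.

1. Run the sample on a Phos-tag gel next to unphosphorylated linker. Divide the shifted band's intensity by the total of both bands.
2. Get a mass spectrum. Serine, 80 Da lighter, points to dephosphorylation. Another residue, such as glutamine, points to misreading, which phosphatase inhibitors won't prevent.
3. If the fraction is poor, remake the protein in a dilute, warm culture. Put about ten fresh cotransformants into 25 mL of buffered, glucose-rich, non-inducing medium with modest selection, and grow overnight at 37°C to OD600 3–8.
4. Dilute 1:100 into unlabelled Celtone complete, using 100 mL per 500 mL baffled flask at 37°C and 200 rpm. Add 1 mM IPTG at OD600 0.6–0.8. Never concentrate the cells.
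5. Try expression at 25, 30 and 37°C, sampling after several hours and overnight. Pick by phosphorylated fraction, then yield. You can hope for 80–90% at 37°C, but support for that figure is thin, so trust your own gel.
6. Repeat the best condition with labelled Celtone complete as the entire medium, and redo both checks. Try ion exchange if the remaining unmodified linker interferes.
7. Now titrate from zero to about five equivalents relative to phosphorylated linker, continuing if it isn't saturated. If exchange is fast, fit the phosphorylated form's peak shifts to the quadratic binding equation, using total linker multiplied by phosphorylated fraction as its concentration. Check separately that unphosphorylated linker doesn't bind appreciably.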